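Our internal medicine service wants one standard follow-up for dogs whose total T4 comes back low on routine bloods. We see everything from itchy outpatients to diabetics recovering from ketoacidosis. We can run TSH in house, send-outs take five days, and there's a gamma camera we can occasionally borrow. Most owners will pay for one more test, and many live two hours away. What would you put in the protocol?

I'd make the standard step a clinical check, followed by in-house TSH only in dogs that are otherwise well and have compatible signs. Most low T4 results on routine bloods reflect illness, drugs or breed, so testing everyone wastes the owner's one test.

For sick or recovering dogs, including the ketoacidotic diabetics, defer testing until they have been stable for about four to six weeks, because TSH can rise transiently during recovery. Their local vet can draw the sample. Free T4 is no sure shortcut, since illness can lower it too, even by dialysis. How often varies widely between laboratories, so ask yours about sick euthyroid dogs with low total T4. Also defer, where practical, after steroids or sulphonamides, and interpret cautiously with phenobarbital or in sighthounds. Itch alone doesn't warrant follow-up.

For stable dogs with weight gain, lethargy, symmetrical alopecia or high cholesterol, add TSH to the original serum, which saves a journey. If it is high, start levothyroxine and recheck in four to six weeks. Normal TSH misses about a quarter of hypothyroid dogs, so freeze spare serum and offer free T4 by equilibrium dialysis when suspicion remains strong. If that is unaffordable, a treatment trial with defined goals and a review at eight to twelve weeks is reasonable.

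Reserve the gamma camera for unresolved cases, remembering that steroids can reduce uptake. Suspected myxoedema coma is the exception to waiting, so draw serum and treat immediately.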